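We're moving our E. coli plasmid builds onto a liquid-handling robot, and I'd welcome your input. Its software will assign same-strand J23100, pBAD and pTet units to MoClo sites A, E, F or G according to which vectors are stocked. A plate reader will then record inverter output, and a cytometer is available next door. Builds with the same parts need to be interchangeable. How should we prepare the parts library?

Stock promoters with screened spacers already attached. Otherwise, the software's choice of upstream scar can change J23100 or pBAD expression by upwards of tenfold, whoever does the pipetting.

The leading explanation is a change in how RNA polymerase contacts the DNA, but that remains unconfirmed. Hidden binding sites or altered DNA structure are also possible. You select spacers on performance, so resolving this wouldn't change the work.

Set a fluorescent reporter target for each promoter, including pTet, whose insulation also helps circuits. Behind a chosen scar, add 36 random bases by inverse PCR and blunt ligation, with 18 degenerate bases on the 5' end of each of two phosphorylated primers. Take about two 96-well plates per promoter to the cytometer. Test regulated promoters with their regulators, with and without inducer. Retest and sequence the matches, and enter each spacer-promoter pair as one part, using distinct spacers for repeated promoters.

Expect induction ratios typically within twofold of the average across orders. Load those parts onto the robot, and make measuring each finished plasmid a condition of release.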